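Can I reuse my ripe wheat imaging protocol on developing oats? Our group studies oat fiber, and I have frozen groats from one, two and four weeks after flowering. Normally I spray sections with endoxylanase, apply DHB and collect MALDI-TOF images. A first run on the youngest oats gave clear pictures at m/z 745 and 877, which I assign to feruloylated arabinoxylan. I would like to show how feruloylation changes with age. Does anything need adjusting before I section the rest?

The adjustment most likely to matter is adding acetylxylan esterase to the digest. Open your first run and look at 743 and 875. These are acetylated oligomers, and each has an M+2 isotope, about 10% of its height, that a typical TOF merges with your target. In immature wheat, acetylation is so heavy and ferulate so scarce that these isotopes can supply most of the picture. Early feruloylation then looks too high, and the age trend can flatten or reverse.

The evidence comes from wheat and is limited, so check each oat stage for ladders with 42 Da spacing. If none has them, keep your protocol. Otherwise, do the following.

1. Choose an acetylxylan esterase, with CE6 a reasonable start, and make sure a feruloylated standard survives it. Do not substitute base, which would take off the ferulate as well.
2. Desalt it and your GH11 xylanase into water. Mist them on together at 0.3 µL/mm², with the xylanase at about 5 U/mL. Include lichenase only if you also want the oat β-glucan.
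3. Hold the slides for three hours at 40 °C in a water-saturated chamber.
4. On the one-week groats, keep increasing the esterase until the ladders are gone. Use that mixture for all three ages, because deacetylation enlarges the pool of plain oligomers in your denominator.
5. Treat neighboring sections with xylanase only to see where and when acetylation occurs.
6. Apply an equal dose of xyloglucan heptasaccharide to everything as an internal standard, since young tissue can respond many times more strongly. Coat with DHB and equimolar dimethylaniline.
7. Check that 743 and 875 have gone and that 745 and 877 are still present. If some acetylated signal lingers, subtract its predicted M+2 contribution and distrust small remainders.

Finally, plot feruloylated over nonferuloylated intensity against age. This is a relative measure, since the two kinds of fragment ionize unequally.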